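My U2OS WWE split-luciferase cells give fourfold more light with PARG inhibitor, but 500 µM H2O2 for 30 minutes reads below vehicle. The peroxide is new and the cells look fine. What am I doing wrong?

You're probably using too much peroxide. In U2OS at 30 minutes, this reporter's signal rises up to about 50 µM, then falls even though PAR is present, possibly because oxidation impairs the luciferase. Your PARG inhibitor response suggests the reporter is fine.

Keep the 30 minutes and use 25 to 50 µM. Better still, run twofold steps from about 3 to 200 µM in pyruvate-free medium and pick a dose where signal is still rising. Include wells with 1 µM olaparib, which should abolish the rise. If available, treat the nonbinding WWE R163A reporter alongside: a fall in both means interference rather than less PAR.

If the dip persists, measure ATP, which firefly luciferase needs, in parallel wells. A drop rescued by olaparib indicates PARP overactivation, while no rescue suggests direct oxidative effects. Either way, lower the dose further, or use 0.01% MMS as your positive control.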